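To identify the cells that feed a neuron, anatomists use a rabies tracer whose entry receptor is genetically restricted to that target. The restriction leaks. Neighbours with apparently too little expression to stain still take up tracer, inflating the count of local connections.

To study an uncut protein precursor, biochemists mutate its cleavage site. For GDF15, this restricts processing in some cell lines, while another still releases mature-sized protein, possibly through a second site. In each method, the residual activity must be measured where the tool will be used.

Consider a worked case.

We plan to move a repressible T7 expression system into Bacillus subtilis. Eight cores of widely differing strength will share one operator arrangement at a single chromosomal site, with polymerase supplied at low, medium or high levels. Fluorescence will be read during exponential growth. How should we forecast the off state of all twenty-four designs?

The forecast concerns a process that is obstructed while its machinery remains present. Some activity commonly survives, in amounts that depend on context. The occupied operator corresponds to the genetic restriction or mutated site, and polymerase to the machinery still available. Assigning every design the same baseline would probably underestimate output where transcription is driven hardest.

In E. coli, T7 promoters plateau above background despite additional repressor. The excess is δx, where x is polymerase level divided by the core's activation constant, and δ is operator-specific. Its mechanism is unproven, so in Bacillus treat it as a hypothesis.

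Measure every promoter without polymerase. Fit a competitive-binding model on a reference core, leaving the activation exponent free, and add δx, estimated from the plateau of a repressor titration. Obtain the other cores' constants from unrepressed output at subsaturating polymerase. Transfer the repression parameters only if floor minus background, for contrasting cores and two polymerase levels, falls on one line through the origin against x.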